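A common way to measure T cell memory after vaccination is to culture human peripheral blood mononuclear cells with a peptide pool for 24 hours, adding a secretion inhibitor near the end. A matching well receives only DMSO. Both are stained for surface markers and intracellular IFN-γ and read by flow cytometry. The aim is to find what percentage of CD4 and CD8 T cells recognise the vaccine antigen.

Remove unconventional lymphocytes before drawing the CD4 and CD8 gates. Select live, single CD3+ cells to eliminate NK cells, then discard TCRγδ+ cells and Vα7.2+CD161-high mucosal-associated invariant T (MAIT) cells. Calculate IFN-γ frequencies within the remaining CD4 and CD8 populations, and subtract identically gated DMSO values.

During a day of culture, IFN-γ from peptide-specific cells triggers these three lineages, which can become most of the producers. Subtraction alone fails because the DMSO well lacks that trigger, and CD69 gating fails because bystanders also upregulate CD69. Alternatively, stimulate for about eight hours.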